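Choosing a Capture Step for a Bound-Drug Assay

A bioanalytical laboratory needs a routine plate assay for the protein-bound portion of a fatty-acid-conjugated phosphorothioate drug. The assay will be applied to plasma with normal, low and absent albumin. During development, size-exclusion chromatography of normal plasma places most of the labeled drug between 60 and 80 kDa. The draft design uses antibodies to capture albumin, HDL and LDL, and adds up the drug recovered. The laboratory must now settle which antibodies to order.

The capture panel should follow from a ranking of all carriers. The draft assumes that the peak is entirely albumin and that lipoproteins take over in its absence. However, the backbone also binds scarcer proteins, notably the similarly sized histidine-rich glycoprotein (HRG). Without albumin, the drug can remain at 60–80 kDa and escape all three antibodies, making the bound portion look falsely small.

Measure Kd for conjugated and unconjugated drug against the three proposed targets, HRG and transferrin. For each type of plasma, calculate w = C/Kd from measured molar binding-site concentrations, and estimate each share as w/(1 + Σw). With albumin absent, HRG may outweigh the lipoproteins severalfold.

Verify the predicted profile in whole plasma with free probe and unconjugated controls. Because the evidence is sparse and HRG's role is unproven, confirm each major carrier by depletion and add-back before committing to its antibody. Repeat the check at the highest expected drug concentration, where scarce carriers may saturate. The final panel should cover every carrier that holds a substantial share in any of the sample types.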